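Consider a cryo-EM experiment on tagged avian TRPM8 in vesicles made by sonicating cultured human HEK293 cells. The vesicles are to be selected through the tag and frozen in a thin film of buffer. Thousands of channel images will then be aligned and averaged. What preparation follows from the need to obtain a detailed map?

Alignment requires channels to stand out from their background. Affinity capture selects tagged vesicles without ensuring that, and these eluates give poor signal-to-noise. Size exclusion greatly improves contrast and distribution. That gain is known from experience, while its mechanism and its extension to other proteins remain unsettled.

The fraction to keep follows from size. Vesicles cannot enter the resin's pores, so they emerge in the void. Therefore, concentrate the eluate, spin it cold at 10,000g for 2 minutes, collect the Superose 6 void peak, reconcentrate to about 30 µl and freeze immediately.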